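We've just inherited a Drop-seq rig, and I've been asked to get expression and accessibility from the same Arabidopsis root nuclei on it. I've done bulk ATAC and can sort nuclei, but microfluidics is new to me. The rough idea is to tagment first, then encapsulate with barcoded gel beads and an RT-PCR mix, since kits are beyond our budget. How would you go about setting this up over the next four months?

I'd start with SNARE-seq, which was built for Drop-seq. You still tagment first, but a splint oligo lets standard oligo-dT beads capture both ATAC fragments and mRNA. The enzymology then happens in bulk, sparing you from developing gel beads and droplet RT-PCR while learning microfluidics.

1. Spend weeks 1 to 3 learning the rig with buffer and beads. For a standard 125 µm chip, start near 4 ml/hour for each aqueous stream and 15 ml/hour for oil, with 120 beads/µl. Buy ready-made chips, filter your buffers and get a day with an experienced user.
2. In parallel, optimise the nuclei. Chop fresh roots in cold buffer with RNase inhibitor, filter at 30 µm and sort on DAPI to reduce organellar DNA. Include the higher ploidy peaks, or you'll lose mature cell types.
3. In weeks 4 to 6, titrate Tn5 on about 50,000 nuclei per reaction, starting at 37°C for 30 minutes with RNase inhibitor. Move on once the same sample gives intact nuclei, good bulk ATAC and good cDNA.
4. Use weeks 7 to 11 for droplet pilots at 100 nuclei/µl, mixing Col-0 and Ler so that SNPs reveal doublets. Aim for under about 5% doublets, recognisable root cell types and matching barcodes across both libraries.
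5. Keep weeks 12 to 16 for two or three biological replicates and a repeat, sequencing shallowly first.

Only around 5 to 10% of nuclei meet a bead, and washes lose more, so sort at least 200,000 for a few thousand profiles. Order beads now and budget for sequencing.

Gel beads are better if nuclei are scarce, because most droplets get one. HyDrop is a good open starting point, but it needs a different chip, and combining its separate RNA and ATAC protocols would probably overrun four months. If you do try one-step droplet RT-PCR, 4 mM MgCl₂ helps RNA recovery but raises ATAC background, probably by reactivating leftover Tn5. Include 1 µM unamplifiable duplex decoy DNA to soak up the enzyme, and 0.5 µM 3′-blocked oligo complementary to the Tn5 adapter to stop free adapters priming (all final concentrations). Root nuclei may need different amounts, so compare UMIs and the fraction of reads in peaks against a 2 mM control.

If the joint pilot still fails at week 11, run the two assays separately on one nuclei preparation and integrate computationally, accepting the loss of true pairing.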